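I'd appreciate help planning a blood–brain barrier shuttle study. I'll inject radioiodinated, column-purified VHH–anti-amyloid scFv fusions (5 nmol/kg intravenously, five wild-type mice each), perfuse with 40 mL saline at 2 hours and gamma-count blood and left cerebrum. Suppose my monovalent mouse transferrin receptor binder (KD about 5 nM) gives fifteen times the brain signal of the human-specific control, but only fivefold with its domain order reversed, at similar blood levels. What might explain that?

Similar blood levels argue against a difference in exposure, and the human-specific control accounts for residual blood and nonspecific uptake. Both increases therefore point to transferrin receptor engagement.

Whole-brain counts do include protein in capillary walls, which perfusion won't remove. However, heavy retention is mainly a feature of bivalent or very tight binders, and a monovalent 5 nM binder should release reasonably well over two hours. Any wall-associated excess would also depend on receptor binding, so it wouldn't change the explanation for the threefold gap.

Domain order can readily change that binding. A VHH's N-terminus lies close to its binding loops, so placing a linker and scFv there can obstruct them. At your low dose, with plasma concentrations of roughly tens of nanomolar and falling, weaker binding means less capture. Compare both fusions by SPR, and try a longer linker if the reversed one is weaker.

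Most likely, both constructs shuttle into the brain, but reversing the domains reduces the VHH's effective affinity and therefore its delivery.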